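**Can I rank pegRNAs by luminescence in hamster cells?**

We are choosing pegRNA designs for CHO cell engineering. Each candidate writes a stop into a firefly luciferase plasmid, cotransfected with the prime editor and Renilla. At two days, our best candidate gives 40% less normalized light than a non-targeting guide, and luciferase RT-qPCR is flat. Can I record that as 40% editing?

**Best answer:** That probably overstates it. A nickase brought to a reporter can reduce protein without editing the DNA or reducing mRNA. Your non-targeting guide misses this effect, and Renilla normalization may leave it in.

Pair each pegRNA with Cas9 H840A nickase lacking reverse transcriptase in matched wells. Background is 1 − (nickase signal/non-targeting signal). Its size in CHO cells needs measuring, since no general correction exists. Then deep-sequence the target from the prime-edited wells at 48 hours, and rank candidates by exact intended edits divided by all aligned reads.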